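Until enough time has passed, slow and unable give the same reading. I have been reading about rats learning to press a lever for nicotine. Some take plenty but favour the drug lever only later, when each dose costs more presses, possibly because careless pressing paid well enough before. Dropping them early undercounts the learners. Any cutoff fitted to quick performers could do this.

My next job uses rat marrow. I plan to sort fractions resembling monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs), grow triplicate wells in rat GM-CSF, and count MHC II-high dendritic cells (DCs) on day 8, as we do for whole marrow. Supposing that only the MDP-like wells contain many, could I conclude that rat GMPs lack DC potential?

I would be judging an unfamiliar fraction once, on a date set by whichever cells mature first. Such a test records latecomers as failures. Day 8 is my end of early training, and the GMP-like cells may be my late learners, so I could write off a real DC source.

In mouse marrow with GM-CSF, the starting progenitor does set the harvest day. MDP-derived DCs peak by about day 7, while GMP-derived DCs, mostly CD32b-positive, peak after the second week, probably because they pass through several intermediate stages. For rats this is only a suspicion. I will seed for three weeks, replace half the medium every three to four days, and count DCs per well on days 8, 14, 17 and 21. A late rise would show delay, and if numbers are still climbing, I will keep going.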